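Prion-infected brain slices are used to ask whether a compound protects neurons. Slices from ordinary mice, however, take months to degenerate. Harvest them on a timetable adapted from fast, genetically modified tissue, and even untreated slices look undamaged, although their neurons will eventually be lost.

A choice arena is used to ask whether toads avoid pesticide-treated ground. In the first hour some barely move, and the group can seem indifferent to a product that it clearly shuns over a day. In either test, a real difference goes unrecorded because observation stops before it develops.

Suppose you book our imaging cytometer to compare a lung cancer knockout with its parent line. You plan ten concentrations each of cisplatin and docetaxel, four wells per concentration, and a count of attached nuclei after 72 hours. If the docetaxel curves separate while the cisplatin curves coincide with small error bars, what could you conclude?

You would be inferring sameness from a single look, and groups headed for different fates can look alike on the way. Your parent cells may resemble the infected slices, fatally injured but still present, and your three days may be the toads' first hour. An arrested cell still has a nucleus to count, so resistance in the knockout could be understated.

With the related drug carboplatin, curves that coincide at 72 hours can separate widely by 120, probably because death is delayed. That evidence is limited to one ovarian line, so for cisplatin we offer a suspicion to check. Neither small error bars nor the docetaxel shift dismisses it.

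Report only that no difference was detected at 72 hours and that longer exposures were untested. Then book paired 72- and 120-hour plates for three independent experiments. Add lower doses, seed so that untreated wells keep growing, and compare the IC50 ratios before calling sensitivity unchanged.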